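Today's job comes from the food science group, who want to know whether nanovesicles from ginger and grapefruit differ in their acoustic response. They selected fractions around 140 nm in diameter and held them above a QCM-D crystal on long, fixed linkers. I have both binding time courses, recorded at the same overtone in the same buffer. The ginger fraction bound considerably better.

These signals arise as suspended vesicles disturb the oscillating liquid. Each adds equally to |Δf|, but their flows interact even when sparse, so ΔD builds roughly as coverage^0.85. Ginger's better binding would thus depress its ΔD/|Δf|, and I have no low-coverage plateau to extrapolate towards, as I would with direct adsorption.

I'll zero the traces just before binding, fit ΔD = a|Δf|^0.85, and compare the two prefactors. Support for this exponent in plant vesicles is thin, so first I'll see whether both log–log plots are straight with about that slope.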